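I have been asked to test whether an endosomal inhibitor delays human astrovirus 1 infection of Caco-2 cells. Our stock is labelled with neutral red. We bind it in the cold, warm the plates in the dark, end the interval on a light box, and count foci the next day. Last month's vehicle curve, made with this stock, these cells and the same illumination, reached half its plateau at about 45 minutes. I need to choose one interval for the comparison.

Is there any reason to distrust 45 minutes? There would be if I were ending the interval with neutralizing antibody. Astrovirus can take much longer to escape antibody than to release its genome, around two hours with polyclonal serum, so a borrowed uncoating time could leave the controls with too few foci.

My interval ends with light, however. Illumination inactivates virus whose genome is still packaged with the dye, so survival reports genome release. No neutralizing antibody is involved, and the existing curve already matches my virus, cells and stopping procedure. I will use 45 minutes without further calibration.

I will set up illuminated and dark wells for both vehicle and inhibitor, plus the usual wells illuminated at time zero to confirm that the lamp is working. For each treatment, I will divide illuminated foci by its own dark foci. Vehicle should come out near 0.5. A clearly lower fraction with inhibitor would indicate a delay at or before genome release.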